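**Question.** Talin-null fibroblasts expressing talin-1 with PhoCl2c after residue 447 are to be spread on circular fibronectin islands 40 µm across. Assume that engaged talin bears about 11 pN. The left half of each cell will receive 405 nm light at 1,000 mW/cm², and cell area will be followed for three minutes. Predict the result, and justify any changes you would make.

**Model answer.** Predicting retraction requires an illuminated, loaded linker to come apart promptly. Absorbing light and ceasing to transmit force are different events, however, and pulling need not make one follow quickly from the other.

In talin, PhoCl2c and PhoCl both fail to give collapse at this intensity, an empirical fact with no established cause. The left half should remain spread, with any scattered retraction probably reflecting photodamage. Talin's linkage would falsely appear unnecessary.

I would substitute two chains coupled by AsLOV2-Zdk2. Its mean dark lifetime at 11 pN is about 170 seconds, so exp(−30/170), or roughly 84%, of links survive a thirty-second load. I would choose slow-rebinding V416L for reliable disruption and pulse at 458 nm near 3 mW/cm². The lit side should then collapse within tens of seconds, while unlit adhesions and an illuminated light-insensitive control hold firm.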